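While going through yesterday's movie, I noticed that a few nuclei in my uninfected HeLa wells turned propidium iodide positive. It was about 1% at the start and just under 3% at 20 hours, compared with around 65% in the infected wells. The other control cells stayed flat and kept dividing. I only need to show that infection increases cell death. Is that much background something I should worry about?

No, that's normal background. Healthy HeLa cultures usually contain a few percent dead cells, and going from 1% to just under 3% over 20 hours of imaging is unremarkable, especially as dead cells stay stained and accumulate. Your controls stayed flat and kept dividing, and 65% in the infected wells is a clear effect, so I wouldn't change the protocol.

Report the percentage of propidium iodide positive cells for both conditions, using the same threshold and without subtracting the background. If this was your first run, repeat it to get three independent experiments, and use each experiment as one replicate in the statistics. A plot of both conditions over time, with matched images from the start and end, will make the point well.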